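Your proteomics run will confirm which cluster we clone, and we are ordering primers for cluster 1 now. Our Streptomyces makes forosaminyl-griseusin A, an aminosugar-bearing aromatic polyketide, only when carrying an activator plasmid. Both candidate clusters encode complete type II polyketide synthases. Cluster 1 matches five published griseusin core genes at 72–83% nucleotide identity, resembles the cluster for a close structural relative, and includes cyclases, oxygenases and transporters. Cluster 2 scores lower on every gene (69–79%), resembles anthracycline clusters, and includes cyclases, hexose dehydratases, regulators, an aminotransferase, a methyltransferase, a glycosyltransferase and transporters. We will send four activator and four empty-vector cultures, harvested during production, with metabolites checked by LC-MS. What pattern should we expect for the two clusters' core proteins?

The sequence scores barely separate these clusters. Their ranges differ by only three or four points, and type II synthase genes are conserved across quite different products. Cluster 1 wins on all five genes, but linked genes share their ancestry, so we do not have five independent votes. Resemblance to anthracycline clusters could also partly reflect shared aminosugar genes.

The sugar tells us more. To make and attach forosamine, the cell must remove hydroxyls from a hexose, install an amine, methylate it and transfer the product. That requires dehydratases, an aminotransferase, a methyltransferase and a glycosyltransferase, all listed for cluster 2 and none for cluster 1. Cluster 2 could therefore account for the whole molecule, though findings on such weaker matches vary from lab to lab, whereas cluster 1 would need help. Such help is possible, since intermediates move through a shared cytoplasm, but cloning cluster 1 alone would then probably give us only the aglycone.

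Next we should consider what the activator does as it accumulates. It can occupy similar promoters in either cluster and induce other regulators, including those in cluster 2. By harvest, both synthases could be abundant even if only one makes griseusin. Four replicates would establish that rise convincingly, but both would track the LC-MS signal, leaving the source unresolved.

Harvest timing is less worrying, because enzymes generally outlast their transcripts and we are sampling during verified production. The burden of carrying a plasmid is covered by the empty vector.

We should therefore expect cluster 2's core proteins to rise with its sugar enzymes, quite possibly alongside those of cluster 1. I am fairly confident that cluster 2 is the better candidate, and less sure whether cluster 1 will respond. The risk is that we read induction as confirmation and clone the wrong region. Let us hold the cluster 1 primer order and, if both clusters rise, inactivate each ketosynthase separately in the activated strain. The one whose loss abolishes the compound is the one to clone.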